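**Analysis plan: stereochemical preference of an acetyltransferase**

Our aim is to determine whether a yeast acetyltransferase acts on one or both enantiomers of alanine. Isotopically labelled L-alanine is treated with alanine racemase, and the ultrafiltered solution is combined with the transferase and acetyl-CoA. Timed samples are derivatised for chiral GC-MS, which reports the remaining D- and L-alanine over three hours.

The primary endpoint will be formation of each N-acetylalanine enantiomer. Alanine loss is unsuitable because racemase escaping the filter would let a strictly selective transferase exhaust both forms.

Each filtrate batch will first receive additional L-alanine without transferase. Any drift back towards a racemic composition within three hours will require a different removal procedure and another test. Pure enantiomers never exposed to racemase will also be assayed individually.

An enantiomer will be scored as accepted only when its corresponding acetylated product accumulates in a reaction verified to lack racemase activity.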